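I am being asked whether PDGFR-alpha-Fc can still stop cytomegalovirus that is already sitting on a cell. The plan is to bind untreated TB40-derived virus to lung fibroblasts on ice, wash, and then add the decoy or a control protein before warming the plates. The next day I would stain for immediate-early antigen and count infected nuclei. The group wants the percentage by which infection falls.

Does the ice step need rethinking? It can mislead when virus is pretreated with an inhibitor and an unchanged cold count is taken to mean that attachment is spared. This decoy does lower the number of particles fibroblasts retain at 37°C, so for that claim I would want matched warm and cold counts, with penetration scored separately.

Here, though, the virus meets the decoy only after binding and washing. Every well starts with the same load of attached virus, and I'm asking what can still be done to it. Cold binding followed by inhibitor is the right test of that, whatever the reason for the lower warm counts.

I'll chill the cells, bind one dose throughout, wash all wells alike, add decoy or control protein and warm them together. Inhibition is 100 × (1 − treated infected fraction / control infected fraction). I expect a partial reduction of around 40%, so I'll pick a dose that leaves the control wells unsaturated. I'll run the plan as written and report the result as action on bound virus.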